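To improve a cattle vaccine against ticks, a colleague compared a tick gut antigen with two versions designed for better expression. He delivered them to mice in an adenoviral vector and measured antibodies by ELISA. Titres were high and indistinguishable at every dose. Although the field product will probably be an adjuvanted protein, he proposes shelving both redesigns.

Shelving them is premature. Adenovirus can conceal a better antigen throughout a titration, perhaps because each transduced cell keeps making abundant protein however few cells are reached. Support for this is limited, so he should test it with about 5 µg of each protein in squalene emulsion, starting with ten mice per group. The dose should put the original antigen's titres above background but well under the adenoviral titres. He should measure antibodies against the original antigen and abandon a redesign only if the confidence interval for its titre ratio excludes a useful gain.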